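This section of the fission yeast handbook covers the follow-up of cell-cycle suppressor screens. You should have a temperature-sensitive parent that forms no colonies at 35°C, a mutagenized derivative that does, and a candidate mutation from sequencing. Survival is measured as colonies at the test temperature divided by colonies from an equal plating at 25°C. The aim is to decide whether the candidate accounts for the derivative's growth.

1. Build the candidate into the parent, revert it in the derivative, and put it into wild type. These test sufficiency, necessity and cost.
2. Plate the parent at 35°C and downward in 0.5°C steps until colonies appear. This step matters most. The derivative may have relied on additional mutations, so a real suppressor alone can give empty plates at 35°C. Where the parent barely survives, a small benefit becomes countable.
3. Fix that range beforehand, then plate all strains together at every step and report them all. Measure temperature at the plates and keep growth phase and timing constant, since half a degree can change the answer.
4. If the candidate is costly, compare the double mutant with the product of the single-mutant survivals, because that cost can mask rescue.
5. Call rescue confined to cooler plates partial suppression, and confirm it in independent transformants. Discard the candidate only if reversion has no effect and rebuilding fails even near the parent's limit.

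The supporting evidence is limited and comes from worms, so let your own parental curve set the range.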